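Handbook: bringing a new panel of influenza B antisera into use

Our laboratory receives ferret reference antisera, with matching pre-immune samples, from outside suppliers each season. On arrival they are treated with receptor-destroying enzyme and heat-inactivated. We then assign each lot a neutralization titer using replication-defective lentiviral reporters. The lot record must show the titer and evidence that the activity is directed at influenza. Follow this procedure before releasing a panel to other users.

1. **Choose RdPro as the first candidate for the control virus.** This envelope is modified from the feline endogenous retrovirus RD114. The familiar VSV-G can be neutralized by ferret serum from animals never exposed to VSV, and our arrival treatments cannot be relied on to prevent that. Trusting it unchecked could condemn a good lot. For mouse panels either envelope is suitable, and for other species both need testing.
2. **Try both envelopes on several immune and pre-immune samples.** Use the working cells, backbone and serum treatment. The evidence behind this preference is slim and does not establish how often or how strongly inhibition occurs, so RdPro must be verified too.
3. **Include every dilution, especially the first.** Inhibition may fade as serum is diluted, so a single midrange well could miss it.
4. **Score each virus against its own no-serum wells.** Percent infectivity is 100 × (reading with serum − background) / (reading without serum − background). A ratio between viruses would conceal which one changed.
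5. **Approve a control that remains close to 100% without a dose response.** Take the allowed deviation from the no-serum replicates, since they show ordinary assay noise.
6. **Read the patterns together before rejecting a lot.** When VSV-G alone of the controls declines and pre-immune serum spares influenza B, the titer is usable because the effect is probably confined to VSV-G. When both controls decline, check for cytotoxicity or general inhibition. When pre-immune serum blocks influenza B, check for residual inhibitors and ask about earlier exposure.
7. **Never correct titers with an inhibited control.** Losing half the control doubles apparent target infectivity. If inhibited VSV-G is all you have, rely on no-serum wells for normalization and matched pre-immune samples for specificity.
8. **Write the reference curves and release criteria last.** They must reflect measured behavior, so recheck them when the supplier or treatment changes.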